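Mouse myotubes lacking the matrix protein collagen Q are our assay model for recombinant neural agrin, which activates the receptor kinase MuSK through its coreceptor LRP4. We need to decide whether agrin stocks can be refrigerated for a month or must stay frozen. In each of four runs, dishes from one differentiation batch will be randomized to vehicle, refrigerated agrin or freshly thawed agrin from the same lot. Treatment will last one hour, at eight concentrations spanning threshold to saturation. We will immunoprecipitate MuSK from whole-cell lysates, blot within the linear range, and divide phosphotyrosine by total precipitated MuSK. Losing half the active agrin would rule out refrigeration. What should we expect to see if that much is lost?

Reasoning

If half the agrin is inactive, each nominal concentration of refrigerated stock delivers half the effective dose. For a simple saturating response, the fraction of maximum is c/(K + c). Replacing c with c/2 gives c/(2K + c), so the half-maximal concentration doubles while the plateau stays put. At the fresh stock's midpoint, the refrigerated stock would give about a third of the maximum above vehicle instead of a half.

Does the absence of collagen Q upset that? Collagen Q binds MuSK, and its loss can reduce the amount at the cell surface. A whole-cell precipitate includes internal MuSK that agrin cannot reach, so the phosphorylated fraction might be modest. But agrin signals through LRP4 without needing collagen Q, and both stocks meet the same batch of cells. Any change in amplitude or sensitivity applies to both curves and cancels from their relative potency.

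Could saturation, or the hour of treatment, conceal the loss? A single high dose would conceal it, but eight concentrations from threshold to saturation cover the informative region. Receptor internalization and dephosphorylation may shape the signal during that hour, yet equal active doses should follow equal time courses. The horizontal shift therefore survives.

Is a twofold change too small for blotting? It amounts to 0.3 log units, estimated from several concentrations in each of four paired runs. Linear detection and division by precipitated MuSK deal with exposure and recovery, while randomization guards against systematic differences between dishes. That is a reasonable design for a shift of this size.

I am fairly confident that losing half the active agrin would produce a parallel, roughly twofold rightward shift of the refrigerated curve on a logarithmic concentration axis. Phosphorylation would be lower at low and intermediate doses and reach essentially the same maximum once enough agrin is added. The experiment should go ahead as planned, with a doubling of the half-maximal concentration ruling out refrigeration.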